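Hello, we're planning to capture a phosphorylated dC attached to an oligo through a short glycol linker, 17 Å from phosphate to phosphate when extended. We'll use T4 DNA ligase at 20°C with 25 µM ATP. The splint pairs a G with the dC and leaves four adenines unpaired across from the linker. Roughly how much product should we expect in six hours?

I would expect little, though I can't give a figure for your linker. You are asking a chain to bridge a stretch of another molecule, and chains usually sit well short of their full length. An overlong stretch then has to buckle before anything can react.

Multiplying your 17 Å by 0.79 gives a typical span near 13 Å. Four stacked bases cover about 26 Å, and adenines probably resist buckling because they stack so well. Even with the longer hexaethylene glycol, four adenines allow only about a fifth to ligate, while four thymidines allow about four-fifths. You could easily end up blaming a perfectly good linker.

The unpaired bases need to fit within reach or loop out. For hexaethylene glycol the best fit is two, but yours calculates to one base, at about 13 Å. Order splints with one, two and three thymidines. Add one with a single adenine, since that is the only length at which adenine wins across hexaethylene glycol. The calculation is just a guide for a new linker, so run a time course on a denaturing gel and keep whichever splint converts the most substrate.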